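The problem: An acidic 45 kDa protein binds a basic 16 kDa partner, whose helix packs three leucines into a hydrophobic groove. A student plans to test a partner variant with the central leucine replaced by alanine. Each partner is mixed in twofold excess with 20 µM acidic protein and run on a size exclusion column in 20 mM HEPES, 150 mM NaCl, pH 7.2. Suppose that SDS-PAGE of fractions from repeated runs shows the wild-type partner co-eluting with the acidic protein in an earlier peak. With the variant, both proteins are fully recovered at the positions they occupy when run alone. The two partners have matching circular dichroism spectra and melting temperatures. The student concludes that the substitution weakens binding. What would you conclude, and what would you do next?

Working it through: Your student's reading assumes that losing co-elution means losing affinity, although the column does not measure affinity at equilibrium. A complex is diluted and separated as it travels, so the variant could in principle bind just as tightly but exchange faster and fall apart on the way.

For that to be the explanation, the association rate would have to rise by as much as the dissociation rate. Charge attraction can make association fast in an acidic and basic pair, but replacing leucine with alanine leaves the charge unchanged. Moreover, a tight complex in rapid exchange would keep re-forming at these concentrations and should still shift or smear the peaks. Both proteins instead run exactly where they do alone. Removing packing contacts from a hydrophobic groove, and so speeding dissociation without compensation, is much the simpler account.

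The other alternatives fare no better. A basic protein could stick to the resin, or the variant could aggregate, but full recovery at its usual position argues against both. Unfolding is unlikely given the matching circular dichroism spectra and melting temperatures. Those measurements could miss a small local change, but a local change that impairs binding would still mean that the substitution weakens binding. Coincidental co-elution of the wild type does not explain an earlier peak containing both proteins, and the result holds over repeated runs.

I would therefore agree with the student, with high confidence, that the substitution weakens binding under these buffer conditions. The result is consistent with the central leucine making an important contact in the groove. It does not give the size of the effect or show that binding is abolished, since a weak interaction, perhaps sustained by the opposite charges, could go undetected on the column.

No further control is needed for the claim as worded. Next, I would write it up with the chromatograms, fraction gels and folding data together, and take the variant forward as a binding-impaired mutant.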